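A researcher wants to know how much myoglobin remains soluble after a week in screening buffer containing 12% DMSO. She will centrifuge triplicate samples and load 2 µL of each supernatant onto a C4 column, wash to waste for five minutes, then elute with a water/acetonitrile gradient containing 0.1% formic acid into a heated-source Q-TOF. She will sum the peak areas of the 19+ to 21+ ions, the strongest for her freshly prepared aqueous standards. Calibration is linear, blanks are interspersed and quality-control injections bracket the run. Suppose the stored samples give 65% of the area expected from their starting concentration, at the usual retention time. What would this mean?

Converting 65% of the expected area into a concentration requires that stored myoglobin and the aqueous standards give the same response in the three chosen ions. Start with the DMSO, which only the samples contain. In an electrospray droplet it can shift a protein's charge distribution, moving signal out of the 19+ to 21+ window without any protein being lost, although results on this shift differ between labs. To do that, it must reach the source with the protein. Each injection contains just 0.24 µL of DMSO, which is barely retained on C4 and goes to waste, along with buffer salts, during the five-minute wash. Myoglobin elutes later in the same solvent as the standards, so neither a charge shift nor matrix suppression is likely.

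Next, consider whether a week of storage could leave a conformational memory that changes charging. That would matter in native mass spectrometry. Here, acid, acetonitrile and the stationary phase unfold the protein and strip its heme, so samples and standards both arrive as denatured apomyoglobin. Soluble protein that had loosened or lost heme in storage would still be counted.

Covalent change would survive the column, and oxidation could move ions outside a narrow extraction window. However, DMSO oxidizes methionine readily only under strongly acidic conditions, and it is sluggish in an ordinary screening buffer. Converting a third of the protein this way is improbable. The usual retention time is consistent with intact protein, although it is not proof by itself.

Finally, instrument drift, carryover or a nonlinear response could distort the areas. The bracketing quality controls, interspersed blanks and linear calibration cover those possibilities, and triplicates show whether the shortfall is reproducible.

The result therefore means, with good confidence, that about 65% of the starting myoglobin remains soluble after a week in this buffer. The other 35% or so has left the supernatant, most plausibly as aggregates removed by centrifugation. She can report that figure from the method as it stands.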